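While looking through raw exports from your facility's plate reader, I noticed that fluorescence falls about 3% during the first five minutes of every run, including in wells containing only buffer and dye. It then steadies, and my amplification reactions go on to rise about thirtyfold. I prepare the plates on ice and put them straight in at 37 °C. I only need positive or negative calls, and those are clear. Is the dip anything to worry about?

No, the dip is almost certainly just your plate warming from ice to 37 °C. Most dyes fluoresce less as they get warmer, and seeing it in the buffer and dye wells shows that it doesn't come from amplification. A 3% change won't affect calls based on a thirtyfold rise, so keep setting up on ice.

If your software sets its baseline from the first few readings, just move that window to after the dip and before the rise. There's no need to repeat any runs.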